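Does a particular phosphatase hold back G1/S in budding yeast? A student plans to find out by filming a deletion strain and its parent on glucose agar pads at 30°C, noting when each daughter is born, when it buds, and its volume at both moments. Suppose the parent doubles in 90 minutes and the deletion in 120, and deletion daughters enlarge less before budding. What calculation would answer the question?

Compare G1 minutes within birth-size bins, checking volume gain alongside. Exponential growth gives

budding volume = birth volume × 2^(T/D),

where T is G1 duration and D is doubling time. For wild-type daughters born equally large, average T barely changes across media with D of 86–124 minutes. If T were 30 in both strains, the parent would enlarge by 26% and the deletion by 19%, mimicking inhibitor loss through D alone.

Therefore, average the binwise deletion-minus-parent differences in median T. Propose an inhibitory role only if that average is negative and size-matched gain also drops.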